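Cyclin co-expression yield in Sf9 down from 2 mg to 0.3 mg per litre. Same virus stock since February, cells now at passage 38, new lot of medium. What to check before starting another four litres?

Suspect the virus first. Baculovirus can lose titre over months at 4 °C, especially in serum-free medium or in the light, so your usual volume may no longer infect every cell. With separate viruses for the cyclin and its partner, the loss hurts more because each cell needs both. Titre the stock, or add your usual dose and three and ten times that to small cultures, alongside an uninfected control. Well-infected cells stop dividing within about a day and swell by 20 to 30% by 48 hours. If yours keep doubling, the dose is too low.

The cells come next. Passage 38 isn't necessarily too old, but many labs replace them around 30. They should double in roughly 24 hours, stay above 95% viable and look uniform. Thaw an early vial now, since it needs about two weeks to recover. The medium is least likely, unless growth slowed when the lot changed.

To separate these, run 25 to 50 mL cultures comparing old and new medium, and current and younger cells, borrowed if necessary. Infect at 1.5 to 2 million cells per mL and sample at 48 and 72 hours. Run total lysate, soluble fraction and a small pull-down on a gel, with material from a good prep if you have any. If only one subunit has dropped, suspect its virus and rebalance the ratio, remembering that cyclins are often unstable without their partner. If both are normal in the soluble fraction, look at the resin and purification instead.

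I'd also start fresh virus from the bacmid today, which takes about two weeks. Don't just reamplify the February stock, because repeated passage favours viruses that have lost the insert. That is also the likely explanation if cells swell normally but make little protein.

Hold the four litres until a small culture gives near your old yield, then freeze aliquots of infected cells from the good virus so that ageing stock can't catch you again.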